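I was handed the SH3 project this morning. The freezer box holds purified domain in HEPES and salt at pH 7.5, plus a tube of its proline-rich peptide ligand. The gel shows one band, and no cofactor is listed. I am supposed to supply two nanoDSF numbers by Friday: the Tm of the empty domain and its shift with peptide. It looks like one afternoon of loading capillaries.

But do I know it is empty? Its surface could have collected zinc, inflating Tm without showing on any gel. The peptide could carry some too.

I'll keep half of everything untreated and mix the remaining protein, peptide and buffer separately with pH-equilibrated Chelex, 50 mg/mL for an hour. With the beads out and pH and concentration rechecked, I'll melt both sets in triplicate, with and without peptide. If treatment clearly lowers Tm, I'll confirm using EDTA and zinc add-back. Friday's numbers will be Tm(treated, alone) and Tm(treated, with peptide) minus that baseline.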